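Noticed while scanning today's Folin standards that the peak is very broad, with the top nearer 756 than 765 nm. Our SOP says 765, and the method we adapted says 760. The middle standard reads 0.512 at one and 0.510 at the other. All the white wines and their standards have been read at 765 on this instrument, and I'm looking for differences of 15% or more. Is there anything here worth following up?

No, carry on at 765 nm. The Folin blue has a very broad peak, so its apparent top easily shifts by several nanometres, and both 760 and 765 are standard choices.

Your two readings differ by about 0.4%, which is tiny beside the 15% you're looking for. Even that largely cancels because the wines and standards were read at the same wavelength, so your existing results stand.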